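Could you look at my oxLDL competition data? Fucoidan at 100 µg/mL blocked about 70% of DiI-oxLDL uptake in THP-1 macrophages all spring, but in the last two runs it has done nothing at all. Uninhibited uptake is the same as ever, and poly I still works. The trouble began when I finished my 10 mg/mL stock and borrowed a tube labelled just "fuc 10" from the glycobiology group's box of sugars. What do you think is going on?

My bet is that the tube contains fucose. In a glycobiology sugar box, "Fuc" is the standard abbreviation for that monosaccharide, and "10" could mean 10 mM as easily as 10 mg/mL. Fucoidan blocks scavenger receptors because it is a large sulfated polyanion, so free, neutral fucose would do nothing. Normal uptake and a working poly I control say your cells and DiI-oxLDL are fine.

Ask the tube's owner what it is, including units and source. That should separate the three possibilities, likeliest first:

- It is fucose, in which case you just need new fucoidan.
- It is fucoidan, but more dilute than you assumed, so recalculate the dose or make your own stock.
- It is a different fucoidan. Species, size and sulfation affect potency, and a glycobiology lab may well keep fragments or desulfated material. Go back to your original product.

If nobody knows, add a little to some dimethylmethylene blue or dilute toluidine blue, alongside water and a known sulfated polysaccharide such as heparin. Sulfated polymers shift the dye towards purple or pink, while fucose leaves it blue. I'd retire the tube either way.

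For the next run, get the product you used in spring, ideally the same lot. Dissolve it at 10 mg/mL in water or PBS, filter, and freeze single-use aliquots at minus 20. On one plate, compare no inhibitor, poly I, the borrowed tube and fresh fucoidan at 10, 30 and 100 µg/mL, with your usual preincubation and a cells-only background. If the fresh stock brings back roughly 70% inhibition, you're done. If it also fails while poly I works, try another fucoidan lot and check whether your oxLDL lot changed around the same time, since the degree of oxidation affects which receptors take it up. Poly I can carry the experiments meanwhile.

Exclude the fucoidan arms of those two runs, recording the reason as unverified reagent identity. The other conditions are still usable, and your spring results stand.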